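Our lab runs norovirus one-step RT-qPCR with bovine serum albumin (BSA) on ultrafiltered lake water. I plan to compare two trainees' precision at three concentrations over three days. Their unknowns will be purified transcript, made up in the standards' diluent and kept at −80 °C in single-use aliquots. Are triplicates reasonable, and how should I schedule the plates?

Repeated thawing would be most people's worry, but your single-use aliquots dispose of that.

What catches my eye is an assay for concentrated environmental material, read against clean standards. Substances that travel with such material can slow enzymes, leaving weak samples undetected and making replicates hard to interpret. In lake concentrates, humic matter can survive silica and polyvinylpolypyrrolidone columns, and BSA may scarcely counter it. Adding T4 gene 32 protein at 25 ng/µL can help there, although experience is mixed and it needs checking in spiked extracts.

All of that requires something from the lake to enter the well. Your unknowns contain only transcript and the standards' own diluent, so use your ordinary mix. Triplicates are a reasonable start. Give each trainee one plate daily, with all three concentrations, standards and blanks, alternate who goes first, and compare their scatter within and between days.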